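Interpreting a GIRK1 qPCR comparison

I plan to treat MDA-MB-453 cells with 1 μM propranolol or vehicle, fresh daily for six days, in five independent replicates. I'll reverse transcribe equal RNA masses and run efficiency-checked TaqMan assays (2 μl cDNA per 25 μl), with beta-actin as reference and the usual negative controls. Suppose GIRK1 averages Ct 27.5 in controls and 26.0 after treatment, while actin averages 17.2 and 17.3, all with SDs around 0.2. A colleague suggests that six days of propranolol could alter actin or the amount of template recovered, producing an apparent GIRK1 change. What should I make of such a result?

In an efficient qPCR, each cycle doubles the product, so a Ct one cycle earlier means twice the starting template. A difference in template recovery shifts target and reference together, whereas regulation of the reference shifts it alone. Because you used equal RNA masses, the raw actin Ct is itself a check on both.

For your colleague's explanation to work, actin would have to account for much of the normalised difference, or have moved earlier along with GIRK1. It moved only 0.1 cycle later, within the scatter, while GIRK1 came up 1.5 cycles earlier. The remaining possibility, nearly threefold more template in treated samples almost exactly cancelled by a fall in actin expression, is implausible with matched input across five replicates.

Read the result as a real increase. ΔCt falls from 10.3 to 8.7, giving a ΔΔCt of −1.6, or **about threefold more GIRK1 mRNA after propranolol**, with a rough 95% interval of 2.3 to 4. Without normalisation it is still 2.8-fold. Run the statistics on the replicate ΔCt values.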